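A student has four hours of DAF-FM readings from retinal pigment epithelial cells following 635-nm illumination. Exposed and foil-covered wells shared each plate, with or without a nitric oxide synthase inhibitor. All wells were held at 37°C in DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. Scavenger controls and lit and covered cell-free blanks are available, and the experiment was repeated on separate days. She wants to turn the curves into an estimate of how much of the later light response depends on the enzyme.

The calculation follows from how the fluorescence forms. DAF-FM is converted to a lasting fluorescent product in the presence of nitric oxide (NO) and oxygen. While dye is plentiful and little product is lost, a reading is approximately

F(t) = B(t) + k × A(t),

where B is background, A is cumulative NO production, and k reflects dye loading, cell number and instrument gain. The slope of F − B is therefore proportional to the production rate.

Write that rate as r(s) in shams and r(s) + L(s) in exposed wells, where s is the respiratory substrate and L is the effect of light. Subtracting slopes leaves k × L(s). The baseline cancels, but the dependence on fuel remains.

That matters when cells are moved into buffer with missing or different fuel. Light can raise the signal with pyruvate, leave it unchanged without substrate, and lower it with succinate, and a sham cannot correct for this. The pattern is known only for one line, wavelength and probe.

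Here every well contained 8 mM pyruvate. Fuel was present, suitable and identical across groups, so ordinary subtraction answers the question without extra buffer arms.

1. Subtract the matching cell-free blank from each trace, and confirm that the scavenger suppresses the response.
2. Plot the raw readings and 100 × (exposed − sham)/sham over time.
3. Fit slopes over one common late window. A rebound is expected near 90 minutes, so the period leading up to it is a sensible choice.
4. For each day, calculate D₀ as exposed slope minus sham slope without inhibitor, and D₁ likewise with inhibitor.
5. Report the mean of D₀ − D₁ with a confidence interval across days.

Provided loading and cell numbers are comparable, this difference estimates the inhibitor-sensitive part of the late response. It applies to pyruvate buffer and does not establish the response in tissue.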